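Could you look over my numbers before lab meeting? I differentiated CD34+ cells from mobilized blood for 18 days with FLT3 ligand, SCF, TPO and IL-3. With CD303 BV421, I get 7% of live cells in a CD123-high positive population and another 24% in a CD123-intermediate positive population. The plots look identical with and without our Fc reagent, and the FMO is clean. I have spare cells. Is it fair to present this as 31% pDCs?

Your answer may be nearer 7%. Intermediate cells can hold CD303 antibody nonspecifically, probably on CD64. An ineffective blocker also gives identical plots, and the FMO contains no CD303 antibody to stick. Take your spare cells and compare your present stain with one preceded by human IgG plus TruStain FcX. Begin at 2.5 µL apiece in 50 µL for 15 minutes at room temperature, leaving both in during staining. If the intermediate signal collapses, present only the CD123-high cells that remain positive. If it holds, test sorted cells for CLEC4C transcripts, especially as this advice comes from cord blood cultures.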